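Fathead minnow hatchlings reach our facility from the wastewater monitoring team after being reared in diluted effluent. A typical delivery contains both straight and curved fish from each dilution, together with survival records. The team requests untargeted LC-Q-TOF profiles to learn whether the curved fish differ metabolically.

1. Compare filtered features and essential metabolites from one, two and ten hatchlings. One 96–120-hour zebrafish can match ten in feature count, but findings vary among labs, and minnows need their own check.
2. Unless singles clearly lose coverage, score and freeze every fish separately, because combining curved and straight animals averages away their differences.
3. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge each fish, so that every profile has its own score.
4. Reserve pooling for a quality-control reference made from spare controls, where uniformity is useful.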